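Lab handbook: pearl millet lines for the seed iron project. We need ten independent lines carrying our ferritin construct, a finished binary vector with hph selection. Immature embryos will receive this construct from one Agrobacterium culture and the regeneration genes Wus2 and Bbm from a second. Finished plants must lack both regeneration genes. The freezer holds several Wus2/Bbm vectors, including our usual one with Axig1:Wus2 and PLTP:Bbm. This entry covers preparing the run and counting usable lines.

1. Choose a vector with the strong PLTP promoter driving both Wus2 and Bbm. The cells you want receive only ferritin T-DNA, so they depend on WUS protein made by neighbours. Weak Axig1 suffices when the producing cell itself regenerates, but here it can yield nothing, even alongside PLTP:Bbm.
2. Adjust both cultures to OD550 0.7 and mix nine parts ferritin to one part morphogene, so that most transformed cells receive the trait alone.
3. Infect a pilot batch, including each culture alone as a control. The promoter explanation rests on limited sorghum and maize evidence, so confirm that millet responds.
4. Co-cultivate, rest and select shoots on hygromycin. If shoots never form despite good delivery, revisit Wus2 expression before using more embryos.
5. Test by PCR for ferritin T-DNA, hph and morphogenes, because both escapes and morphogene carriers must be discarded.
6. Compare T-DNA junctions among plants from each embryo, because siblings may be clones.
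7. Divide ten by the pilot's independent, clean events per embryo, then double that embryo number to cover batch variation.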